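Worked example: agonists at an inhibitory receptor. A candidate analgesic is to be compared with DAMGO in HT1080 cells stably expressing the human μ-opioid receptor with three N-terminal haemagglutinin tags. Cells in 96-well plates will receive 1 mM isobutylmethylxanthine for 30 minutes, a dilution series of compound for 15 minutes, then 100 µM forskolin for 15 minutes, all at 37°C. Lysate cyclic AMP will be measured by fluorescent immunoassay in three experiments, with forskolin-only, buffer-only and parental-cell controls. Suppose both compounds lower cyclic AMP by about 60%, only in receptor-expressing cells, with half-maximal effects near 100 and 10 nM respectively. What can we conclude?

I first ask whether something besides receptor activation could lower the signal. Direct cyclase inhibition, toxicity or interference with the fluorescent assay should also appear in parental cells, and would have to be large to mimic a 60% fall. Nothing happens there, so I can set those aside. The tags, isobutylmethylxanthine, forskolin and timing are shared by both compounds, and DAMGO's response shows that the tagged receptor couples.

What might not cancel is amplification. A stable line may have spare receptors, allowing a partial agonist to reach the same plateau as DAMGO and shifting the two curves by different amounts. That is plausible enough that I wouldn't equate matching maxima with equal intrinsic efficacy, or half-maximal concentrations with binding affinities. It doesn't undermine the comparison of functional potency in these cells.

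I conclude that the candidate is a μ-opioid receptor agonist that inhibits forskolin-stimulated cyclic AMP accumulation, with about the same maximal effect as DAMGO and roughly tenfold lower potency, 100 versus 10 nM, in this assay. Naloxone blockade would be a simple confirmation, while analgesic activity remains a separate question.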